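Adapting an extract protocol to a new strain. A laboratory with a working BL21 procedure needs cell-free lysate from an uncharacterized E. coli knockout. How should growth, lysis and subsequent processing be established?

Start with the BL21 procedure and change only what the knockout requires, running BL21 and ideally the parent strain alongside.

Record a growth curve in the usual medium and harvest in mid-exponential phase, since the BL21 harvest density may be too late. Resuspend at about 1 ml per gram and compare half, one and two times the usual lysis dose.

Split each clarified lysate for 0, 30 and 60 minutes of run-off at 37°C, then respin. K-12 strains often benefit even when BL21 does not. Choose dose and run-off together, because run-off can help over-sonicated extract yet be unnecessary at the optimal dose. Judge by soluble yield of the intended protein, since GFP can rank extracts differently. Keep dialysis only if it helps, titrate magnesium for the best candidates, and confirm with two fresh cultures.

Unless the strain carries DE3, supply T7 polymerase, remembering that OmpT in K-12 extracts can cleave it. If only the knockout remains poor, suspect the deletion itself.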